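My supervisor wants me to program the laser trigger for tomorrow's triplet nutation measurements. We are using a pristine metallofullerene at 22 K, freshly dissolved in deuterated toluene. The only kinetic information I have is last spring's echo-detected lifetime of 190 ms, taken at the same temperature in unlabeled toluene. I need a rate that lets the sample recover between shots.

What stands out is a decay of only five per second, measured in protonated solvent. Deuterating the glass could remove around one per second, even for this hydrogen-free cage, so the old value may make me flash too quickly. I'll pencil in 1.4 × 190 ≈ 270 ms, giving f ≤ 1/[τ ln(100)] ≈ 0.8 Hz for 1% survival. Since that allowance is poorly established, I'll first measure the thermalized echo's slow decay out to 1.5 s at 0.4 Hz, then set the trigger from that lifetime.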